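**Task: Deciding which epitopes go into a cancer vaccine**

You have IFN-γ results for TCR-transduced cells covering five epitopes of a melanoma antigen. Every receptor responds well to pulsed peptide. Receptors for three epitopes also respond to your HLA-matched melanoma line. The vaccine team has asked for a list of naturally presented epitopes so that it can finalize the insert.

**Action:** Retest on targets with more antigen and a different cellular background before excluding the other two epitopes. List them as unresolved meanwhile.

**Reason:** Your list inherits every false negative in the coculture. One line may supply too little antigen for moderately avid TCRs, or present certain epitopes inefficiently. The three successes cannot vouch for the remaining two, and pulsing does not test processing.

**Procedure:**

1. Overexpress the full-length, epitope-matched protein in your melanoma line and in an unrelated line bearing the restricting allele.
2. Run both beside the original line and antigen-negative counterparts, measuring cytokine and killing across several effector doses.
3. Mark an epitope as processable if any of its TCRs responds antigen-specifically. If none does, retain the receptors and leave the question open.
4. Seek confirmation on additional tumor cells with native expression, because transfectants do not establish presentation in patients.

**Prevention:** Build this panel into future first-round screens. Support comes from a single viral epitope, so use your original and overexpressing lines to check whether abundance matters here.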